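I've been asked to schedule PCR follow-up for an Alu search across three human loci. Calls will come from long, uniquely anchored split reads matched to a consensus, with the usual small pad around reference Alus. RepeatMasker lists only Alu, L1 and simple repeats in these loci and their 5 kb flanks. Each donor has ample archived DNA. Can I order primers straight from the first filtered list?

Running out of template won't hold us up, given the archive.

I do pause at a small margin around just one named family, since a similarity search can be fooled by unlisted relatives or by evidence gathered from farther away. Genome-wide, 7SL RNA copies mimic Alu and need their own 200 bp exclusion, while read pairs need about a fragment length of clearance from reference Alus.

But the first problem requires a 7SL copy nearby, and these loci list none. The second requires an inference from fragment length, which my split reads never make. Widening the pad would only hide real insertions.

I'll keep the small pad, order flanking primers as soon as the list arrives, and book the PCR for the following week, with no second round of filtering.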